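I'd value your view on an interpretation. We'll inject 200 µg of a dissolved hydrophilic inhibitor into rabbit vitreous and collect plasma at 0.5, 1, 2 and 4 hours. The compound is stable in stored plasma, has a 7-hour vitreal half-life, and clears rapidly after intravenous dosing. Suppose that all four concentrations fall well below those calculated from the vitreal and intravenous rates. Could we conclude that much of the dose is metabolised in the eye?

Degradation in the tube would be most people's first thought, but your storage stability covers that.

What concerns me is counting everything that has left one place, and not yet appeared in another, as destroyed. Material still on its way produces the same early shortfall.

Your calculation sends drug into blood the moment it leaves the vitreous. Some drugs arrive much later, probably by way of an intermediate compartment that empties almost as slowly as the vitreous does. Despite rapid clearance, plasma may then peak at 10–24 hours rather than 2. All four of your samples would lie on the rise, and you would blame metabolism for drug that had yet to arrive.

This isn't a consistent finding between labs, so test it for your inhibitor. Simulate direct and delayed entry, keep your early bleeds, and add 7, 10, 14, 18, 24, 32 and 42 hours. Fix the vitreal and systemic rates at their measured values and fit a transit rate to the full profile. A pure delay should give a later, flatter curve whose total area still equals dose divided by clearance. Pursue ocular metabolism if that complete area also falls short.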